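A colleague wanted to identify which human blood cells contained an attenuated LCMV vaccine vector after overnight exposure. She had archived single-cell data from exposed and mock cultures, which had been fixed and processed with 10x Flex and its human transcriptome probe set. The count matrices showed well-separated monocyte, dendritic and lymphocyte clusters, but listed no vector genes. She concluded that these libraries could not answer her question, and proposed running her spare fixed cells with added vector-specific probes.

Her proposal is sound. Writing off old libraries is a mistake when they come from the 10x 5′ kit, whose oligo-dT primer captures LCMV RNA despite its missing poly(A) tail. There, adding vector coding sequences to the reference recovers the signal.

These libraries, however, were made with Flex, which sequences ligated probe pairs. A human-only panel has no probes for the vector, so realignment has nothing to recover. She should order probes for the viral genes and transgene, and process the spare exposed and mock cells as planned.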